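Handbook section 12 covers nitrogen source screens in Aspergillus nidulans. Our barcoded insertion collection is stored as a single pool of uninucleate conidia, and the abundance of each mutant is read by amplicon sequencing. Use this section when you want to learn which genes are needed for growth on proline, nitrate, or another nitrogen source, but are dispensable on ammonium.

1. Reserve some fresh conidia, because fitness is measured against starting abundance.
2. Grow the rest on test agar, provided it permits sporulation. Liquid-grown mycelium can give replicate correlations near 0.1, versus about 0.6 for spores from plates.
3. Inoculate matched ammonium plates to expose general sporulation defects.
4. Sequence each replicate's mixed new conidia, which package nuclei into separate units. Require depletion against both the starting sample and ammonium.
5. Check replicate correlations and known mutants before scaling up, since those rough figures come from another species.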